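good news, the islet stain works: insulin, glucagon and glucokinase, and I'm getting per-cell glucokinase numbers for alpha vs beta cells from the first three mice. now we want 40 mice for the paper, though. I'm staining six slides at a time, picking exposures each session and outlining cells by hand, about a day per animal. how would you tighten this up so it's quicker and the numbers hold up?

Fix the exposures first, since changing them undermines comparisons, then automate the outlining.

1. Lock illumination and exposure, leaving your brightest sample unsaturated, and apply flat-field correction.
2. Stain 20 or so slides together with one master mix and the same antibody lots. Mix groups across batches, each with a reference pancreas section and a control omitting the glucokinase primary.
3. Segment in QuPath or Cellpose using DAPI and the hormones, never glucokinase. Validate against your hand outlines, and shrink masks slightly to limit beta cell signal spilling into alpha cells.
4. Image about 15 to 20 islets per mouse across three well-separated levels, blinded.
5. Report background-subtracted alpha and beta medians and their ratio, with the mouse as your n.

Rerun your first three mice this way before scaling up, also testing an antibody against another glucokinase epitope, since even a specific antibody may underread one cell type. If their alpha to beta ratios clearly disagree, report staining intensity rather than abundance until checked independently.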